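Beaded, broken axons can appear when fly smell neurons are silenced with tetanus toxin light chain. Young adults are especially susceptible, and the injury is easily taken for an effect of silence on nerve structure. Researchers therefore let flies age before switching the gene on.

Stem-cell-derived brain vessel layers, grown without serum, develop holes at cytokine doses that only inflame other vessel cultures. The reason is unknown. Both preparations are unexpectedly fragile, and their breakdown masquerades as the response under study.

Exercise:

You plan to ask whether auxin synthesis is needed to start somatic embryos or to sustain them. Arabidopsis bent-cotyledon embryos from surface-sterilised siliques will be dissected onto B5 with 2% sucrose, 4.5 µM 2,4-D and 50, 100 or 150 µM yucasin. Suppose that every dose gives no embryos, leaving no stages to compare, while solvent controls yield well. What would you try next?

Solution: Every treated group is exposed before its tolerance is known, and wholesale injury would flatten any dose response. The fresh explant resembles the young fly or the delicate cell layer, though no common mechanism is implied. Its death would be misread as a complete block of initiation.

Limited observations show that yucasin can kill all embryos plated on it at dissection. Check whether yours grew or bleached, and treat the zeros as inconclusive unless they lived. Then repeat the doses after one day of culture without yucasin, transferring the 0.1% DMSO controls too, and score survival separately from embryo yield.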